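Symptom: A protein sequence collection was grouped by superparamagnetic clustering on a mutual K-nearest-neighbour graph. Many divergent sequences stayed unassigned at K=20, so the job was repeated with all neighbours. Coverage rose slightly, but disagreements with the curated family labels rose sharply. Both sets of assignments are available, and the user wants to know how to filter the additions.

Score the shared, gained and lost sequences separately before filtering anything. Using counts of false positive plus false negative labels, calculate:

Error change = change among shared + errors among gained − former errors among lost.

A larger K also adds edges to established clusters, probably blurring their boundaries. Most new errors can therefore fall on previously clustered sequences while the additions are largely correct. Filtering would then sacrifice good assignments and leave the damage. Evidence for this split is limited, so let your own counts decide.

If the shared sequences deteriorated, restart at K=2 and scan temperature until everything melts. Collect the leaves, which are clusters that melt without splitting into two or more subclusters of at least three members. Freeze their assignments and replace each leaf with the member having the smallest summed distance to the others. Cluster these representatives with the unassigned sequences at K=6, then repeat at 20, 64 and all neighbours, scoring representatives by their earliest assignment.

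Check coverage and error against fixed-K runs at every stage, because freezing also preserves mistakes. Stop when additions become too inaccurate.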